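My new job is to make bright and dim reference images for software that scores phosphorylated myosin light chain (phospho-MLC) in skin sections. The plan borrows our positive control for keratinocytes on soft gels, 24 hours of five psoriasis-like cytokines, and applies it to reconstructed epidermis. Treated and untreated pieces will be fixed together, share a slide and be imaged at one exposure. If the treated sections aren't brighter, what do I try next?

Uneven processing would be the first suspect, but shared fixation, staining and exposure make it a poor one. What stands out is that the control earned its reputation in one layer of cells and is being moved to many. A treatment is only dependably positive where it acts on the signal in the same way, and changing how cells are attached may change that.

On our gels the cells pull against matrix adhesions, which inflammation enlarges. Higher up in epidermis they depend on junctions, which it weakens. Nobody has proved that this is the reason, but these cytokines do raise phospho-MLC in monolayers, soft gels included, and lower it in stratified epidermis by 24 hours. Labelling images by treatment would teach the software backwards. Picking the fields with the most nuclear YAP or the worst junctions wouldn't save me, since those changes appear in both models regardless of what myosin does.

So I won't reach for more cytokine. I'll verify stimulation with IL-8 and a parallel monolayer, then try untreated epidermis as the bright reference and treated epidermis as the dim one. Untreated sections should show phospho-Ser19 MLC strongest basally and phospho-Thr18/Ser19 MLC outlining spinous and granular cells. Treated ones should be fainter, with interrupted outlines. As there is no established fold change, I'll measure background-subtracted intensity in independent cultures and assign the labels from those measurements.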